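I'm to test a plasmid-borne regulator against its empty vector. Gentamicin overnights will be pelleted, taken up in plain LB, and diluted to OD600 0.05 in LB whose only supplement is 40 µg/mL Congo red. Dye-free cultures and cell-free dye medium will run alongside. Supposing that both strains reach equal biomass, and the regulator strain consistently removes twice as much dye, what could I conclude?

More cells would bind more dye, but equal biomass disposes of that. I am still naming a whole loss after one cause, which overstates it if others contribute. DNA from freshly harvested Eimeria parasites flatters the parasite yield in this way, probably through surviving host and bacterial DNA. My equivalent would be gentamicin precipitating Congo red and imitating binding.

For that, the two must meet. Here the antibiotic is poured off with the overnight medium, and none goes into the cultures or controls. These are the conditions under which depletion works as intended.

I can therefore run the plan as written and read it normally. The regulator would have doubled Congo red binding, and I would report that as evidence of increased exopolysaccharide.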